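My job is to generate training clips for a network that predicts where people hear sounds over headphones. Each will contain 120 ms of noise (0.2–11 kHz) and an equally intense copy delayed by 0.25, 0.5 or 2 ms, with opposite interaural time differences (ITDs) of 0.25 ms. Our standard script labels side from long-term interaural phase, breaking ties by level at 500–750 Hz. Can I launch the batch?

These labels come from two reductions: collapsing time, then consulting a small part of the spectrum. The first loses any cue that matters only at certain moments. The second is trustworthy only if the part resembles the whole, which interference gives me no reason to assume.

Phase will favor neither side in these clips, leaving the tiebreak to say "lag" at all three delays. People agree at 0.25 ms, but mostly report the lead at the other two. Two of my three conditions would be mislabeled, and the network could still score beautifully on a test set labeled the same way.

So the script needs changing. The lag prevails when level differences share a sign across frequency, as when delay equals ITD. Once they alternate, the lead prevails, even against a strong imbalance at 500–750 Hz. I'll compare the ears over the full bandwidth and label accordingly.

The overlap also carries a lead bias that average phase misses, probably because listeners stress rising envelopes. I'll estimate it in gammatone bands from 0.2 to 1.5 kHz, standardizing each envelope's derivative during the overlap to get z. Each momentary ITD gets the weight 1/(1+exp(−z)), multiplied across ears, and I'll average histograms over about 100 tokens. Before launching, I'll check that the unweighted overlap histogram centers near zero and that weighting doesn't shift it for independent noises.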